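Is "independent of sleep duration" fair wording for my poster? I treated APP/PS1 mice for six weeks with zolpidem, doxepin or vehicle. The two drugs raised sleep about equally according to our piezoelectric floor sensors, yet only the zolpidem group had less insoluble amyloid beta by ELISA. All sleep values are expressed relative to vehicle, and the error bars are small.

No, because you have not yet shown that the durations were equal. Floor sensors can count a motionless, evenly breathing, awake mouse as asleep, and doxepin is especially liable to produce that state. Zolpidem may have its own, different error. Vehicle subtraction removes neither, and small error bars show only precision. Your zolpidem mice may simply have slept longer.

To find out, record EEG/EMG together with piezo in a subset under all three treatments, at your doses and dosing time. Balance the order and allow washout if you reuse mice. Score wake, NREM and REM hourly, keeping light and dark totals apart. Take piezo minus EEG sleep as each treatment's bias, and subtract (drug bias − vehicle bias) from each piezo gain. Call the drugs matched only if the confidence intervals for their differences in EEG total and NREM sleep exclude a substantial share of the gain. Otherwise, adjust doses by EEG.

For now, write "Amyloid differed despite similar piezo estimates," and list sleep duration, sleep architecture and sleep-independent effects as open explanations.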